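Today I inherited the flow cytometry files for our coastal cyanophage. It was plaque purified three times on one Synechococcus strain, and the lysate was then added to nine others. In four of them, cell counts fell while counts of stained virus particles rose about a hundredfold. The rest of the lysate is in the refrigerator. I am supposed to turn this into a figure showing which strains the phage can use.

The cytometer counts particles without identifying them. Two phages can stay together through three purifications, so different ones might be multiplying in different cultures. I will sequence this lysate, assemble de novo, inspect every well-covered contig, and look for separate particle sizes by electron microscopy. If two genomes and clearly different tails emerge, I can pair them tentatively, since tail length roughly tracks tape measure gene length. Genome-specific qPCR over the infection, with uninfected controls, will show which multiplied where. Meanwhile, my figure describes the lysate, with purity marked as unconfirmed.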